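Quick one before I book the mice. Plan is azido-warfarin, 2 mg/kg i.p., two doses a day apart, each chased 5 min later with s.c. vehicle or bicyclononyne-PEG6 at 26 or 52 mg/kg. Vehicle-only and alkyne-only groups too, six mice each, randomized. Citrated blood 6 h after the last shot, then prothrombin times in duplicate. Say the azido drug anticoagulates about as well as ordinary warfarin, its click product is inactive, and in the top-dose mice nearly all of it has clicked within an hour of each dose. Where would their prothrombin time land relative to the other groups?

I'm picturing a hepatocyte in a top-dose mouse. Drug arrives within minutes, inhibits vitamin K epoxide reductase, and the cell starts releasing undercarboxylated clotting factors. Meanwhile, the alkyne is absorbed, and within an hour nearly all the drug is inactive. The blood still holds the good factors made earlier, and even factor VII takes hours to turn over, so that interruption makes only a small dent.

Could inhibition outlast the circulating drug? Warfarin binds its enzyme tightly, so I'd allow for a tail. But to rival the unchased drug, that residue would have to suppress carboxylation for many hours with little free drug to replenish it, and prothrombin time tolerates a moderate fall in factors. The liver has about a day to recover from the first pulse and five hours from the second. Without alkyne, it stays inhibited for much of thirty hours and the factors run down.

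I also wonder whether the alkyne could promote clotting, unnoticed in controls that already clot quickly. To fake a rescue, though, it would have to compensate for badly depleted factors in an assay already flooded with tissue factor, six hours after injection. Nothing about a small PEGylated alkyne suggests that, and drug removal already explains the effect.

I'd expect the 52 mg/kg group to land at or slightly above the vehicle-only and alkyne-only groups, which should match, and far below drug plus vehicle. The 26 mg/kg group should be similar or somewhat longer. I'd book the mice, and describe the result as prevention of anticoagulation, given the five-minute chase.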